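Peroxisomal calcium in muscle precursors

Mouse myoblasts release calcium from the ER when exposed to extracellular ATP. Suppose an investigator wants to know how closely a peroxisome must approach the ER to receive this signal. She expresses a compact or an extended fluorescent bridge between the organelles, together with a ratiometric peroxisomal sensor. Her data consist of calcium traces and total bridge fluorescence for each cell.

Dividing each response by total fluorescence would not isolate distance. Altering a linker may leave more protein off the organelle or move peroxisomes into a different region of the ER. Instead, outline the peroxisomes, measure bridge signal within them, and record how far they lie from the nucleus. Compare designs where these measurements overlap.

The cell's own attachments pose a second problem, since they can make an ineffective bridge appear adequate. Examine both designs and a non-bridging version in control and Acbd5-depleted myoblasts, verifying depletion by immunoblot and detachment by tracking before ATP addition.

For each independent transfection, calculate the following from the mean calcium rises:

Interaction = (extended − compact) in depleted cells − (extended − compact) in control cells.

A confidence interval excluding zero indicates that native tethering changes the comparison. Judge rescue against the depleted non-bridging group, and inspect baselines, peaks and cytosolic responses too.

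This approach rests on limited HeLa evidence, so first check that depletion reduces uptake in myoblasts. Assigning an effect to distance further requires electron microscopy showing different gaps in otherwise comparable contacts.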